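Dear colleague,

Molecular simulations are meant to find the shapes a peptide adopts. With ring-shaped peptides, several runs can agree on a wrong shape, because escaping it requires neighbouring backbone angles to flip together and none gets hot enough. Changing the protocol exposes the trap.

Something similar happens in matching layers of a neural network to the brain's hearing regions. New listeners give the same best layer, while a different measure of similarity gives another. In both fields, the repeats agree partly because they share a decision that shapes the answer.

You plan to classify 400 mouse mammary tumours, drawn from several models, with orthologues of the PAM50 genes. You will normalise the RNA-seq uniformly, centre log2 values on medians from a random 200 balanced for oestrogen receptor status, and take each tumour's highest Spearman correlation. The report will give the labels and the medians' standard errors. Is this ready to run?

Your plan also rests on a decision made once, with precision judged from inside it. That tends to overstate how secure the detailed assignments are. Your 200 tumours stand where the protocol and the similarity measure stood, and small standard errors could persuade you to trust labels that depend on the draw. The peptide remedy is to pool protocols, but you can steady the reference itself.

In human tumours, near ties between centroids are so common that large, receptor-matched references disagree on about 5% of calls. Centring on equally weighted subtype means leaves about 1%. I can only suspect this in mice, so add a test before you run. Check that your preliminary calls include all the major subtypes. Then calculate gene means within each across all 400 tumours, average them equally, recentre the original values and reclassify. Start over from ten random subsets, and compare pairwise agreement before and after recentring.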